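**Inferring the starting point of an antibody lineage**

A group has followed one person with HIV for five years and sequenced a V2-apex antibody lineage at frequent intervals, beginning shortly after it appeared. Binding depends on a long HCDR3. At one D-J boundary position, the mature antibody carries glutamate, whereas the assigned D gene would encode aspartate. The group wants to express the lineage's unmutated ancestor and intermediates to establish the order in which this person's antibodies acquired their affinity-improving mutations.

Nucleotide alignment and phylogenetic inference are the appropriate tools here. They can mislead when an inferred ancestor must represent the B cells of many vaccine recipients, whose independent junctions may commonly carry a different residue. That purpose calls for the most frequent residue in unexposed repertoires. This group, however, is studying a single recombination event and its descendants, and substituting the population's favorite residue could create an antibody that never existed in the lineage.

Align the clonally related nucleotide sequences to V, D and J genes, using the donor's own alleles where possible. Build a tree with a model suited to somatic hypermutation, and infer the sequences at its root and internal nodes. The earliest, least mutated members are especially informative about whether glutamate arose during recombination or afterward.

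Express the best-supported ancestor and the intermediates leading to the mature antibody, then measure their binding. If the boundary codon remains doubtful, make both plausible ancestors and report whether the inferred order of affinity gains depends on the choice.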